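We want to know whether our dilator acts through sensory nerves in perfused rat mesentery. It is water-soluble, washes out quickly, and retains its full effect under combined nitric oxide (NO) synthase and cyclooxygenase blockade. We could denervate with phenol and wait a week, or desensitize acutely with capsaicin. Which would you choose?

Either way you infer a contribution from what a treatment removes, which misleads if it also removes something else that feeds the response. Catalase, for instance, can exaggerate peroxide's role in honey by weakening a second antibacterial ingredient.

Capsaicin has such an effect. The CGRP it releases nearly abolishes stimulated endothelial NO within an hour, while prostanoids keep acetylcholine relaxation looking normal. An NO-dependent dilator can therefore appear neural unless NO is tested separately.

That error requires the dilator to use the affected pathways, and yours works fully without NO or prostanoids. Choose capsaicin, which avoids surgery and phenol's damage to sympathetic nerves. Give 1 µM for 20 minutes, wash out, and compare relaxation with time-matched vehicle beds at similar tone. A reduction supports sensory nerve involvement.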